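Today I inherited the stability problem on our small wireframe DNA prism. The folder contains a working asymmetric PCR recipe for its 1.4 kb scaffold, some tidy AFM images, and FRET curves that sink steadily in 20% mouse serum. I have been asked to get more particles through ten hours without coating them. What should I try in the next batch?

I will protect the scaffold with α-thio-dNTPs, but only at 20%, meaning 40 µM alongside 160 µM normal dNTP for each base. Around 15–20% is where survival should be best, at about twice the unmodified level. The polymerase would accept more, but folding is my real constraint. It falters at 35% and goes badly at 50%, and I cannot expect surplus staples to save it. Evidence across shapes is lacking, so I will image and serum-test the new prisms beside the old ones, and cut back if they fold worse.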